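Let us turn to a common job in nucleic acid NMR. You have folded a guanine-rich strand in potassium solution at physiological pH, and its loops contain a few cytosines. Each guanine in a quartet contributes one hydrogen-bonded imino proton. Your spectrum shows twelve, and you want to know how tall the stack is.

Most people would divide by four, then cool the sample to make sure. But stacked loop C•C pairs, gaining and losing protons, can blur away an entire quartet's iminos, and cold may not stop them. Four layers then pass for three. Instead, take the folded sample through pH 4.5 to 9.4 without reannealing, stopping several times below 6. Where intensity is highest, divide one conformer's Hoogsteen imino area by four times its single-proton area. We don't know how widespread this effect is, so check that your aromatic fingerprint survives before trusting the count.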